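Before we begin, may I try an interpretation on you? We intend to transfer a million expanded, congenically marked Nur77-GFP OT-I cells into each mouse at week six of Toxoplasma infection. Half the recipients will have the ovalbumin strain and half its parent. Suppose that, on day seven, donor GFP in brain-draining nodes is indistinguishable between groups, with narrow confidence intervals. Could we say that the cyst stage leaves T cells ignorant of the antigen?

You would be turning no difference in a proxy into no difference in the process behind it. That step holds only if the proxy would have moved, under those same conditions, had the process occurred. Narrow intervals speak to precision and leave that question open.

Here the proxy is GFP and the process is antigen recognition, and the two are known to come apart. Expanded cells can give precisely your imagined result while about half of the recovered donors have divided enough to lose a tracking dye, against about a tenth without antigen. Leftover GFP from culture, induction by the infection and decay after earlier signalling are all possible explanations, and none is proven. You would risk describing responding cells as ignorant.

All you could say is that the reporter failed to separate the groups. To test ignorance, load the cells with CellTrace Violet once expansion is finished, and let dilution relative to the parental infection decide. Identify donors by their congenic marker, and use host CD8 cells to define complete dilution. Collect brains too, where donors should accumulate, fully diluted, only with antigen.

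A reproducible excess of divided cells would refute ignorance despite flat GFP. It wouldn't locate the encounter, since non-draining nodes can be equally positive. For that, add an earlier harvest or block node egress after homing.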